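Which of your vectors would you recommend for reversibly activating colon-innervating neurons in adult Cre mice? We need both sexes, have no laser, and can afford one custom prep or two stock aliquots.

I'd buy two stock aliquots, AAV-hSyn-DIO-hM3Dq-mCherry and its matching DIO-mCherry control, both in AAV9. Activation needs no light, wears off over several hours and can be used in both sexes. I can't see current inventory, but Addgene is a usual source.

1. Inject about 1 µL at each of four distal colon wall sites, at around 10^13 vg/mL, checking that the aliquots cover your cohort.
2. Wait four to six weeks, then confirm ganglion labeling in two or three pilot mice. Check enteric neurons too, if they express your Cre.
3. Give both groups 1 mg/kg CNO and vehicle on separate days, testing after 30 minutes. Analyze by sex, particularly if your driver is Piezo2-Cre, where females may show little colonic sensitization despite good labeling.

AAVrg is a reasonable alternative if it already works locally. A custom prep is worthwhile only if you need Cre and Flp together for specificity.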